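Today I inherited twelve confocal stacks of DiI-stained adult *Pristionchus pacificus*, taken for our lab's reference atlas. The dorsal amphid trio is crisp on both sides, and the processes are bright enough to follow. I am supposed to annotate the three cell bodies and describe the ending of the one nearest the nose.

Most people would type in ASK, ADL, ASI from *Caenorhabditis elegans*. That would misname all three, because here the putative ADF fills and ASI does not, preserving the trio's appearance. I will first find ADL by its axon, which stays out of the amphid commissure and enters the nerve ring laterally, branching up and down. I expect it at the back, with ASK next and ADF foremost. Then I will follow the foremost dendrite, looking for two cilia on a bulbous base, and mark the ADF label as provisional.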